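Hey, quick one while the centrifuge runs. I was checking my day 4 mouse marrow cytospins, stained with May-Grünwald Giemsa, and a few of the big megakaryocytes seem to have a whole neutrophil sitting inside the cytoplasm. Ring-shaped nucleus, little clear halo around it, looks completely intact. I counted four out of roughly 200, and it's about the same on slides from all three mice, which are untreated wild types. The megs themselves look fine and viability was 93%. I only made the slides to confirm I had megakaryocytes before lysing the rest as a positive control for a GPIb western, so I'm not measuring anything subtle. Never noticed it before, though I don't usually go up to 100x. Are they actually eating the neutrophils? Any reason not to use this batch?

Go ahead and use the batch. That's almost certainly emperipolesis, where a living neutrophil enters a megakaryocyte and usually leaves again unharmed. The ring-shaped nucleus is normal for a mouse neutrophil, and the halo is the space between it and the megakaryocyte membrane enclosing it. A cell being eaten would tend to look condensed, fragmented or partly digested.

It happens in a few percent of megakaryocytes in healthy mouse marrow, so four in 200, consistent across three wild types, is unremarkable. It becomes more frequent with inflammation, myelofibrosis and gray platelet syndrome, but nothing you describe points that way. On a cytospin, the odd one may also just be a neutrophil that landed on top. You're most likely noticing it now because you went up to 100x.

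It won't affect your western, since neutrophils don't express GPIb and those few passengers add negligible protein. Wash off the serum with PBS and lyse on ice with protease inhibitors, including EDTA, because GPIbα is readily clipped by metalloproteases and calpain.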